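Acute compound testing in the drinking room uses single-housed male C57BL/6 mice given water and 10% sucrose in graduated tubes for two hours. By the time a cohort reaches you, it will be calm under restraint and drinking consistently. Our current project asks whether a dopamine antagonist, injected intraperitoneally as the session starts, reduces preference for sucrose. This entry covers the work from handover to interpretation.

1. Record four uninjected sessions, logging each fluid separately and subtracting empty-cage drip. Normal water intake is so small that leakage matters.
2. **Inject vehicle immediately before the session every day until drug day, allowing about two weeks.** Restraint practice is insufficient, because an unfamiliar injection can raise water intake by around half a milliliter. Preference then falls although sucrose drinking holds steady. Cover weekends, since the response can keep returning when injections are spaced out.
3. **Decide readiness from water intake on injected days.** Look for three sessions running with water and preference back in their uninjected ranges, and continue if water stays high. Sucrose, total intake and rest-day drinking can all look normal too early. This cutoff is unvalidated and the evidence on spacing is limited, so graph your cohort's response.
4. Take the last vehicle sessions as baseline and include a vehicle group on drug day, so every comparison involves injected mice.
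5. Read both volumes before calculating 100 × sucrose / (sucrose + water). Extra water alone does not establish reduced reward. If every group drinks more water, habituate longer and retest.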